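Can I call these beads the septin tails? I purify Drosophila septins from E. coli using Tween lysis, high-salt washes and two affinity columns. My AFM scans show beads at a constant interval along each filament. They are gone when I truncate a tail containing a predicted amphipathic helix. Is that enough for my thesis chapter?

Test both constructs for lipid before naming the beads. Bacterial lipid can apparently survive a purification like yours, and if the tails hold it, it will share their spacing and vanish with them. For septins, that possibility rests on imaging and deletions, so you need chemical evidence.

Extract each preparation and a buffer blank with chloroform and methanol. Run thin-layer chromatography against phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and Tween standards, including a spiked sample to check recovery. Favor protein if sensitive assays are negative and the beads have a fixed, tail-sized volume.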